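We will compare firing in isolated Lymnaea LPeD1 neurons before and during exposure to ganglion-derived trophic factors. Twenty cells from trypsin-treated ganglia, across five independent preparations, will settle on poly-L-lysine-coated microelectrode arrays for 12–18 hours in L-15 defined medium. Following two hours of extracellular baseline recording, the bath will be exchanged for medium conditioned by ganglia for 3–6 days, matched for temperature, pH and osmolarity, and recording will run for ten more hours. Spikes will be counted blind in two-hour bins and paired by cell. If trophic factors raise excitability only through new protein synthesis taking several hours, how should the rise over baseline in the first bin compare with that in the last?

I start with what the electrode senses, which is extracellular current from action potentials, scaled by how closely the cell sits against it. Growth in conditioned medium could change that contact and mimic or hide a late rise. But spikes would have to cross the detection threshold, and these large, already settled somata should give clear signals. Tracking spike amplitude would reveal any drift.

Could the exchange itself make the cells fire? It could, but with temperature, pH and osmolarity matched, I would expect seconds to minutes of disturbance. As a rough illustration, two minutes of firing adds only a sixtieth of its rate to a two-hour average. To rival a sustained late response it would have to be very intense or prolonged, and its onset at the exchange would be obvious.

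I also wonder about transmitters or peptides released by the ganglia, which could act without translation. They would need to survive days of conditioning and drive firing for much of the first bin. That is possible, but degradation and desensitization work against it. Without any slow trophic effect, I would expect flat counts or an immediate change that plateaus or fades, with no delayed climb.

Under your hypothesis, then, I expect little or no rise at 0–2 hours and a clearly larger rise at 8–10 hours, perhaps with a brief burst at the exchange. A sham exchange with unconditioned medium would check for drift with time in culture, and blocking the late rise with anisomycin would test its dependence on protein synthesis.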